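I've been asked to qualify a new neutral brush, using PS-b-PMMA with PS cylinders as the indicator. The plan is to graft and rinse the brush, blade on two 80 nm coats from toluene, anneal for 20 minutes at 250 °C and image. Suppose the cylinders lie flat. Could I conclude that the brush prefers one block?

I'd be attributing orientation to one interface when the preparation creates another, halfway up. Wherever structure forms faster than material mixes across a join, that join can influence the outcome, even if it later disappears.

Here the join lies between my coats, and its known effect mimics a bad brush. On neutral substrates, these cylinders stand up in one coat but lie down in two. I could end up rejecting a perfectly good surface.

So I can't treat two coats as one thick film. Each probably microphase-separates before they merge, and the resulting orientation survives the anneal. I'll test with a single 160 nm coat, alongside one on a trusted brush. On that trusted surface I'll also run an 80 nm coat and a double coat, to see how a layer orders alone and what joining changes. I'll section them all, and suspect the new brush only if the matched single coats disagree.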